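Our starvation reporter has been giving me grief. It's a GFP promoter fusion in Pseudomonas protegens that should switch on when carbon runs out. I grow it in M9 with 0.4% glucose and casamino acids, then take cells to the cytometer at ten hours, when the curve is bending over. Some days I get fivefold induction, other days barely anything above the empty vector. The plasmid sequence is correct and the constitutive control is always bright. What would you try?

My best bet is sampling time. At ten hours you are catching the transition, so small differences in inoculum or lag decide whether the cells have starved long enough to make mature GFP. Start from exponential precultures at a fixed OD, say 0.02, and sample hourly from the bend until four hours into the plateau, plus the next morning. Test the supernatants with glucose strips.

The bend may also reflect something other than carbon exhaustion. With 0.4% glucose plus casamino acids, oxygen limitation or acidification can slow growth first. Check the pH, drop to 0.1% glucose, and fill baffled flasks to a tenth of their volume. Omit the casamino acids, which supply carbon too. Pseudomonas can also convert glucose to gluconate and 2-ketogluconate and consume those later, so a negative strip alone doesn't prove starvation. If glucose is gone but the reporter stays off, measure both acids in the same supernatants and judge exhaustion from the sum of all three.

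The quickest decisive test is a controlled shift. Wash cells at OD 0.3 to 0.5 twice in warm, carbon-free M9, split them into medium with and without glucose, and measure at zero, one, two and four hours alongside the empty vector. If induction is consistent, make that your routine assay.

If it stays weak, abrupt starvation may leave too few resources to make GFP, so resuspend in 0.02% glucose and let them run out naturally.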